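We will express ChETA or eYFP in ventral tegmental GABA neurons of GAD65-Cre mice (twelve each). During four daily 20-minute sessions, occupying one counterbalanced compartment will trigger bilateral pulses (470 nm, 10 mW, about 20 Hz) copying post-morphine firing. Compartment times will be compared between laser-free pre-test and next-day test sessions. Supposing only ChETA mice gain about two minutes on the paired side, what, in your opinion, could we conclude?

The design compares each mouse with its own baseline, counterbalances the paired compartment and uses eYFP animals to control for surgery, viral expression, visible light and heating. A gain confined to ChETA mice therefore points to activation of the targeted neurons.

Could altered movement explain it? Stimulating ventral tegmental GABA neurons can affect locomotion, and a mouse that slows whenever it enters one compartment will accumulate time there without liking it. That would matter if the outcome were occupancy during stimulation. Here, both measurements are made with the laser off, and the test comes a day after the last pulse, long after acute motor effects should have ended. Any lingering general change in activity would apply in both compartments and would not favour the paired one.

Provided the change differs reliably between the groups, two minutes is a meaningful shift. You could conclude that driving these neurons with this post-morphine firing pattern is sufficient to produce a learned place preference, supporting the interpretation that the stimulation is rewarding.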